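Factor analysis of single-cell RNA data is meant to uncover programmes of gene activity. Analysts often discard factors that match no known pathway. After a chromatin regulator is disturbed, however, such a factor can represent real variability, possibly because different cells activate different genes. Removing it makes the population seem too uniform.

Bead tracking is meant to measure how fast molecular motors turn. Accepting only beads that draw neat circles rejects many true rotors and can favour slow ones, lowering the estimated speed while the kinetics look normal. In both methods, a picture of the ideal specimen decides what gets measured, and so shapes the answer.

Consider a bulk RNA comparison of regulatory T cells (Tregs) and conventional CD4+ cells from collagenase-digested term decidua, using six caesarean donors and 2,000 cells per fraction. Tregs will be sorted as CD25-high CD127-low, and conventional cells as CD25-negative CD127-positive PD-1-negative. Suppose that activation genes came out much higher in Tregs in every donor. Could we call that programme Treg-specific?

Each fraction must match an ideal profile before it is sequenced, so any unusual members go unseen. Like the discarded factor, Tregs that express CD127, as some decidual Tregs do, take their diversity with them. Like the neat circles, the accepted conventional cells are a biased sample: they tend to be resting, although most decidual CD4+ cells have an effector phenotype. Activation common to both lineages could thus appear Treg-specific, and the bias would recur in every donor.

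The claim needs a broader sort. Collect decidual Tregs as CD25-high CD26-low whatever their CD127, reserving CD25/CD127 gates for blood. Collect conventional cells as CD25-low/intermediate, leaving a gap below the Treg gate. Retain PD-1-high cells, since those lacking FOXP3 are probably conventional effectors. Because laboratories report mixed results, first stain fixed spare aliquots for FOXP3 and Helios, and compare both Treg gates for purity and recovery across several donors.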